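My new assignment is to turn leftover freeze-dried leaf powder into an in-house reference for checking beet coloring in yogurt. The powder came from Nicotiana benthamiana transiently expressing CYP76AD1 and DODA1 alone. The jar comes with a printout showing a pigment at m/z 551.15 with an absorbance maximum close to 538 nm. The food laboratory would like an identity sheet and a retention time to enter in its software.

The food laboratory needs betanin, and this powder may contain very little. Nobody supplied a glucosyltransferase, so the plant chose the sugar's position. In this species that points to gomphrenin I, probably because a resident enzyme modifies betanidin at position 6 instead of 5. The printout fits either isomer. If I trusted it, I could give them the wrong retention time for every yogurt they test.

First, I need both references: gomphrenin I, which I can isolate from Gomphrena globosa flowers, and betanin. Beetroot extract will also show me where isobetanin runs.

Next, I will request untreated leaves, fresh two-gene leaves, and leaves given a cyclo-DOPA 5-O-glucosyltransferase as well. That last group should make betanin with virtually no gomphrenin I. I want several leaves and harvest dates, as the mixture can shift.

I will grind these frozen and extract on ice in 50% methanol, 1 mM ascorbic acid and 0.5% formic acid, at 10 microliters per milligram. The powder gets the same solvent, allowing for its lost water.

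For separation, I will try C18 with acetonitrile rising from 2% to 22% in 0.1% aqueous formic acid across 20 minutes. I cannot proceed until the references resolve.

I will trace the glucosides at m/z 551.1 and betanidin at 389.1, treating any 389 that tracks 551 as a likely fragment. Vulgaxanthin I gets its own traces at 470 nm and m/z 340.1.

Finally, I will compare retention times and coinject the extract with each reference separately, accepting the one that gives a larger single peak.

My expectation has only narrow support and may not apply to other plants, so the sheet waits for that result. If it is gomphrenin I, I will offer beetroot or the three-gene material instead.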